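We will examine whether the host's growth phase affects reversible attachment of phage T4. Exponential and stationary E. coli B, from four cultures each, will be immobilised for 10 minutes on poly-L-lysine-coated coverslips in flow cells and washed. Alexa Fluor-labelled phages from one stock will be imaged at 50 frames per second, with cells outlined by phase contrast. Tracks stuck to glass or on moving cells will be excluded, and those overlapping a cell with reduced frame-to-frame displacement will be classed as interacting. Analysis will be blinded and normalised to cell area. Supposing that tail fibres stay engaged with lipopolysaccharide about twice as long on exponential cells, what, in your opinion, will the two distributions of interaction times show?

Overlap in an image does not establish receptor binding, so chance encounters and non-specific sticking deserve a thought. A free T4 particle, however, diffuses roughly half a micrometre per frame and clears a cell within a few frames. Requiring reduced displacement rejects most such passes, and glass-bound particles are already excluded. Residual stickiness could soften the contrast, but with one phage stock and identical handling it is unlikely to erase a twofold difference. I expect two right-skewed distributions, overlapping at the shortest times, with a slower decay and longer tail on exponential cells. Their characteristic interaction time should be roughly double that on stationary cells.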